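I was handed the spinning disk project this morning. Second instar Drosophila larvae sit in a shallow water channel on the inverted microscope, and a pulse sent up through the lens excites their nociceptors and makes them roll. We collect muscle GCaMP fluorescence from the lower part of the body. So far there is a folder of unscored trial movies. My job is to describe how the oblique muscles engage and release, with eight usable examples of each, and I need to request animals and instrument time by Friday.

My usual approach would be to record sixteen rolls plus spares and trust chance to divide them evenly, but that would leave me with about three examples of release. Larvae roll toward their nociceptive input. Our stimulus comes from the viewing side, so roughly four rolls in five should show the lower muscles shortening into the C-bend while the relaxing ones lie beyond our depth. Inverting the microscope leaves that relationship intact.

The trigger is therefore my main decision. I will keep nociceptor stimulation for engagement. Eight relaxing views would cost around forty-eight rolls that way, so I will also request larvae for activating the downstream Goro command neurons, which can yield either view. I need a pilot for each line, since the ratio is poorly established across preparations and cannot be carried over to Goro.

A turn lasts around 1.6 seconds, so I will acquire at about 60 frames per second. My spreadsheet needs one column for rotation direction and another for visible phase, because directions can balance while phases do not. I will report totals before exclusions and keep the two views apart.

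I will count a muscle as active only if it brightens and shortens, and track ΔF/F in a few recognizable ones to confirm a rise toward the bend. For alignment I will use phase = (t − t0)/T, with t0 the moment a middle segment's ventral midline is centered and T the time until it returns. Onsets will come from contracting views alone. Losing a muscle in the blur of the bend does not tell me it has switched off, and any quiet muscle goes down as undetected in that phase.

As checks, I want near synchrony among segmental homologs, ventral-to-dorsal progression on one side with the reverse on the other, and mirrored patterns for opposite turns.

Lighting from above might flip the bias unless our imaging laser dominates activation. That is untested, so I will not base Friday's request on it.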